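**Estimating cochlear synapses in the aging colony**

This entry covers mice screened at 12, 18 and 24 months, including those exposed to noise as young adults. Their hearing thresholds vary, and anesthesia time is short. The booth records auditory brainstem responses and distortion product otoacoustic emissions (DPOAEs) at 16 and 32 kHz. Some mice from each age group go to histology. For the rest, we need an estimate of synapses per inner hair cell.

1. **Record wave 1 amplitude at 60 dB SPL first.** It predicts broad synapse loss better than the customary 80 dB, despite differences in outer hair cell function.
2. **Add averages before raising the level.** The worst ears must give a measurable wave, and averaging lowers noise without changing the stimulus.
3. **Collect 70 and 80 dB if time remains.** Our default rests on one strain and needs checking locally. Analyze levels separately, because growth slopes bring no improvement.
4. **Skip envelope following responses when rushed.** The best only roughly equals wave 1 at 60 dB, though it can look superior beside 80.
5. **Fit synapses = b0 + b1 × amplitude against frequency-matched histology.** A DPOAE term is optional because it changes little.
6. **Run repeated ten-fold cross-validation, split by animal.** Select levels inside training folds to avoid optimism. Expect root-mean-square error near two synapses, and require improvement over intercept-only and DPOAE-only models.
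7. **Exclude recently exposed mice.** This calibration overestimates counts within fresh focal lesions.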